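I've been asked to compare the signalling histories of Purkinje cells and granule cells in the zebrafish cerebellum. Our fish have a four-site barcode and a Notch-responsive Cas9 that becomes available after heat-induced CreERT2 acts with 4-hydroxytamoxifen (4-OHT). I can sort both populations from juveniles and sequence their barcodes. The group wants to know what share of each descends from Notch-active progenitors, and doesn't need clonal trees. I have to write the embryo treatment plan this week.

I should use an early heat shock followed by the entire sixteen-cycle schedule. My comparison depends on most descendants of signalling cells carrying an edit. Otherwise, an intact barcode in a granule cell could simply mean that Cas9 was never unlocked.

One shock sounds sufficient because excision is permanent, but in this system it leaves only about a fifth of mappable brain barcodes edited in marker-selected fish. With cycling I can expect about four-fifths. Adding two widely spaced shocks is no substitute, since that looks hardly better on a gel.

My bench plan is as follows.

1. At 8 hours post-fertilization, I will heat the embryos at 37°C for 35 minutes.
2. I will keep them overnight at 28.5°C in 10 µM 4-OHT.
3. At 24 hours, I will place each barcode carrier in its own PCR tube with 100 µl of 10 µM 4-OHT in embryo medium.
4. I will run 16 thermocycler cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, replacing the drug after the fourth.
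5. When the run ends, at about two days, I will move them to dishes of 10 µM 4-OHT for four hours at 28.5°C.
6. I will raise those showing the Cas9 marker, then sort the two cell types and compare their edited fractions.

Rearing to juvenile age is feasible, since edited fish can reach adulthood. Cycling adds no detectable mortality in wild types between days two and six, but loss rates during the run and in Cas9-expressing fish aren't established. I'll keep a tally from the first day.

The price is more deletions spanning several sites, with about a fifth of recovered barcodes too short to map. Those deletions would hurt if I had to distinguish clones. I only need edited versus unedited, so I'm booking the thermocycler overnight.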